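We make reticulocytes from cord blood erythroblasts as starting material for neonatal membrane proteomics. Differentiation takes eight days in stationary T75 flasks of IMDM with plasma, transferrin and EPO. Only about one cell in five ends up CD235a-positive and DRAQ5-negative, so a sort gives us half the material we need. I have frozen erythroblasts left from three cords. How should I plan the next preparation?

Replace the IMDM with human plasma-like medium (HPLM) before you add more flasks. The base itself can hold back terminal differentiation, and even 10% plasma does not make up for IMDM, whose salts and nutrients are unlike those of blood.

Add 2% human serum, 500 µg/mL holo-transferrin and 3 U/mL EPO, which are all the supplements HPLM requires. If serum proteins would interfere with your analysis, supply cholesterol as 10 µg/mL low-density lipoprotein instead, and allow for a slightly smaller harvest. Change the medium on days 3 and 6, and sort around day 8.

With adult cells, you could expect about twice the enucleated fraction and higher cell counts. Cord cells also differentiate in this recipe, but the size of their gain is less certain, and the evidence rests on one laboratory. Run a small portion of each cord in both bases first, with identical supplements, seeding density and feeds. Multiply the viable count by the enucleated fraction and divide by the cells seeded, then use that yield to size the full preparation.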